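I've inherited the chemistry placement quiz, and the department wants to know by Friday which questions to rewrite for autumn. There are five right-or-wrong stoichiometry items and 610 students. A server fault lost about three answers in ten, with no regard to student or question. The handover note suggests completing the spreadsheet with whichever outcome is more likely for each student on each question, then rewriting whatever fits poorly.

My rewrite list depends on believable misfit. Those replacements would follow rigidly from the surviving answers, whereas real students sometimes surprise us. Even after refitting, a correct Rasch model would probably be rejected, and I'd rewrite good questions. The fault being random doesn't protect me.

I'll therefore fit only the surviving answers, using marginal maximum likelihood, which keeps false alarms far closer to the advertised rate. Should anyone need replacements, I'll compute p = 1/(1 + exp(difficulty − ability)) and mark "correct" whenever a fresh uniform random number between zero and one falls below p.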